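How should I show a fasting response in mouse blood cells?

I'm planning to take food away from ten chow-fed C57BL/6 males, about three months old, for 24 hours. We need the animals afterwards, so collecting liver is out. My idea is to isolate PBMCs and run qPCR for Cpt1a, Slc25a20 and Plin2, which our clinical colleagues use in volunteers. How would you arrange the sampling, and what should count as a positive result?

Make your positive result a group-wide fall in Srebf1, Insig1 and Scd1, which belong to the SREBP-1 pathway. Your colleagues' genes are PPARα targets that rise in fasting human PBMCs. In young C57BL/6 males after 24 hours, Cpt1a and Slc25a20 show no clear increase and Plin2 goes down, so a perfectly good fast can appear to have failed. Labs don't all get the same result, though, so measure both sets before abandoning either.

Draw 200 μl from each fed mouse two hours after lights-on. A week later, remove food at that hour and bleed again 24 hours afterwards. Verify the fast through weight loss and raised blood ketones. Run all six genes, using Srebf1a primers for Srebf1, and make sure your reference genes hold steady. Compare each mouse with its own baseline, then judge the group, since some animals will respond weakly.

Should neither set move, look into group size, baseline feeding, detection limits and cell composition. Should the PPARα targets rise, you can use them. If only the SREBP-1 genes behave as expected, adopt those and keep your samples.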